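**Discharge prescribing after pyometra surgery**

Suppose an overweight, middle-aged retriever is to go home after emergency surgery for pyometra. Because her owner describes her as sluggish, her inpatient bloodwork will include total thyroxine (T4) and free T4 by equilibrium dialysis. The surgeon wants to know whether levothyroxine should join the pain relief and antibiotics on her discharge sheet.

A prescription based on two low values could commit a dog with a sound thyroid to tablets for life. Dialysis free T4 is generally trusted to distinguish illness from hypothyroidism, yet in acutely ill canine inpatients with low total T4 it can be low without thyroid disease.

How often depends on where it is measured. The reported share of such dogs testing normal runs from roughly two in five to nearly all. Ask your laboratory about sick dogs with low total T4 that later proved not to be hypothyroid. Its figure for sick dogs overall will be too reassuring, since those with normal total T4 almost always have normal free T4.

Where nearly all the relevant dogs test normal, inpatient free T4 helps prevent false diagnoses, although low results still need repeating. Where many test low, it is better to postpone the measurement. Two to four weeks after discharge is a practical time to sample, provided recovery is complete.

For this retriever, leave levothyroxine off the discharge sheet and book that visit to follow up any low value.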